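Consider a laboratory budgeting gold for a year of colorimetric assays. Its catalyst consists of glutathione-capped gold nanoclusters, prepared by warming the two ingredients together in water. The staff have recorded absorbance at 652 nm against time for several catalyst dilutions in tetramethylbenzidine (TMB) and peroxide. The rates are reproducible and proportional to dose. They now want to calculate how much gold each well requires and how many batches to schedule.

It is tempting to read the dose from the existing calibration. However, that line describes clusters grown near pH 2, the natural acidity of the ingredients. Growth at pH 10 gives approximately thirty times as much activity, so the budget could be too large by more than an order of magnitude. Mass and ligand analyses cannot expose the waste, because both products look much alike. The synthesis should therefore be settled first.

To 14.72 mL of water, add 2.00 mL of fresh 20 mM chloroauric acid and then, quickly, 3.00 mL of 20 mM reduced glutathione. Next comes the essential addition, 280 µL of 1 M NaOH. Measure the pH and correct it to about 10 before applying any heat. Prepare a small control with water in place of the base, since activity may change with reaction scale.

Keep both mixtures at 70 °C for 24 hours, stirring at 500 rpm, without borohydride or ethanol. Exchange each into phosphate-buffered saline three times in 10 kDa centrifugal filters at 5,000 × g for 15 minutes. Finish with 0.22 µm filtration and determine the gold recovered.

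Assay the products at equal gold concentration in TMB with 1 M peroxide at about pH 3. Even clusters grown in base need an acidic readout. Take the initial linear slope at 652 nm and subtract that of a cluster-free blank, diluting any sample whose trace bends early.

Divide this corrected slope by the gold concentration to obtain the specific activity. The gold needed per well equals the target slope multiplied by the well volume and divided by the specific activity. Multiply by the annual number of wells, then divide by the gold recovered per batch to obtain the batch count.

Always budget from measured activity. The evidence is narrow, and pH 10 may not be the optimum. A disappointing gain calls for checking the growth pH and screening several NaOH doses.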